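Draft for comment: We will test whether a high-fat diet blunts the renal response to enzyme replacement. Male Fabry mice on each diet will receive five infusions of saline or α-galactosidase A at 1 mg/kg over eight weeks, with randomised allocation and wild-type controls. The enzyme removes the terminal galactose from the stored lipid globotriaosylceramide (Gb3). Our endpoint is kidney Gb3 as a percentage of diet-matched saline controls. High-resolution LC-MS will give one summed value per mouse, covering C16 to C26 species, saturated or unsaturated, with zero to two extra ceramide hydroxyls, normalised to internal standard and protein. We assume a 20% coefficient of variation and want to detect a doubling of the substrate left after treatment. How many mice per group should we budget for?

Your comparison is a ratio of ratios, so all four Fabry groups contribute error. A 20% coefficient of variation gives a log standard deviation near 0.2, and detecting a twofold interaction with 80% power at the two-sided 5% level takes about four mice per group.

That calculation assumes the enzyme clears enough of your summed signal for a doubling to be plausible. If 15% remains on normal chow, 30% represents modest blunting. If 50% remains, doubling means that treatment has stopped working altogether.

Could the remainder be that large? Ceramide hydroxylation leaves the terminal galactose in place, so I see no reason to think those species are chemically uncleavable. Access is the stronger concern. From background knowledge of this model, kidney clears much less readily than liver, and male mouse kidney contains substantial androgen-dependent tubular Gb3, including hydroxylated forms, even in wild types. Your broad sum could therefore combine a responsive storage pool with a large pool that infusion barely changes.

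Suppose half the signal is resistant, and the other half falls to a fifth of its untreated level. You would measure 60% remaining. If diet doubled the responsive remainder, you would measure 70%, and detecting that would take over fifty mice per group. Diet-matched saline controls correct the starting level but do not remove this floor, and neither does the internal standard. Five infusions may deepen clearance, but only where enzyme reaches the lipid.

Those figures are illustrative, but I think substantial dilution is more likely than nearly complete clearance at this dose. I would therefore first run your regimen in four treated and four saline Fabry males on normal chow, alongside wild types, keeping the LC-MS species separate. Use that pilot to fix a primary sum of species that accumulate in disease and fall well below half with treatment.

Budget provisionally for six per group, allowing for losses, which means 24 Fabry mice plus wild types and the pilot. Commit those animals only once the pilot shows an endpoint with room to double.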